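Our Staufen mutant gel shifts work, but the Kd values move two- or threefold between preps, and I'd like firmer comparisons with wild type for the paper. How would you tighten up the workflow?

I'd measure the active fraction of every prep, since that is the likeliest source of drift. Titrate protein against RNA held at least tenfold above the Kd and correct using the breakpoint, allowing for multiple Staufens per RNA. For mutants too weak for that, report apparent Kds.

Purify wild type alongside the mutants, including a 1 M salt wash and a sizing column. Look for an A260/280 near 0.6, adding a heparin step if it's high, and freeze single-use aliquots.

Use one annealed RNA batch well below the Kd, fix the salt, temperature and incubation time, and include wild type on every gel. Report fold changes against that paired control from three independent preps, with statistics on log Kd. If twofold differences matter, confirm them by fluorescence anisotropy.

If a mutant's complex runs slower than wild type's, size both by gel filtration at three protein concentrations. Extra growth suggests multimers, so its fold change may reflect assembly as well as lost contacts.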